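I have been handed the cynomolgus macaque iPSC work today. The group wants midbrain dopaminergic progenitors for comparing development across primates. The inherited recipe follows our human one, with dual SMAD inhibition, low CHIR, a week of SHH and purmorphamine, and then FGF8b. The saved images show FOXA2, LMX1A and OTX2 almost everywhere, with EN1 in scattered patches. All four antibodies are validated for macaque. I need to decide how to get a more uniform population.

I should test keeping purmorphamine on for the whole patterning period, and judge it by EN1/LMX1A co-expression. In human cultures, FOXA2, LMX1A and OTX2 spread before midbrain identity is complete, and further Hedgehog stimulation can lift EN1 considerably without altering those counts. These handsome FOXA2 images therefore cannot tell me that a week was enough. If I went straight to WNT and FGF8, I might carry the same shortfall into every well.

The human evidence is narrow and I cannot assume it transfers to macaque, so I need my own comparison.

I will borrow the human timings, using Neurobasal with B27 and no feeders or serum replacement. Day 0 gets 100 nM LDN193189, 10 µM SB431542 and about 0.8 µM CHIR99021, adjusted beforehand for a modest OTX2 transcript dip without GBX2. I will wait until day 1 for 2 µM purmorphamine and 100 ng/mL SHH, since an earlier start can reduce LMX1A. SB431542 comes out on day 5. FGF8b goes in at 100 ng/mL on day 9, and CHIR rises to 7 µM on day 11. SHH, FGF8b and CHIR stay until day 16.

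Half my wells will lose purmorphamine on day 7, and half will keep it. I must fix both on day 16, because EN1 can rise with age alone. I need at least three separate differentiations.

My score will be double-positive cells over all nuclei, since extra RNA might just come from the existing patches. I will take the schedule that wins consistently without sacrificing FOXA2 or OTX2. I also want OTX2 in the EN1-positive cells, with little GBX2 or KROX20, to be sure I have not made hindbrain.

After that I can vary harvest day, which may differ in macaque, and separately the CHIR boost. Last, I will mature some cells and look for EN1 and FOXA2 in the TH-positive neurons.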